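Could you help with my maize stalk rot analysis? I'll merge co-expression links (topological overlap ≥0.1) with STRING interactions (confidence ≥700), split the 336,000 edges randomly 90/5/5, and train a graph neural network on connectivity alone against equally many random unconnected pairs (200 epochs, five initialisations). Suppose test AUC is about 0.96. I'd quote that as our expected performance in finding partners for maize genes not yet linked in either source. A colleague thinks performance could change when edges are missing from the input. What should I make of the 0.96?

Your AUC measures how often a hidden edge outscores a random unconnected pair. With a random split, almost every test gene keeps about 90% of its links in training. Topological overlap is itself built from shared neighbours, so those remaining links largely give away the hidden ones. Random negatives also tend to involve less connected genes, so degree alone can score well. You could therefore see 0.96 even if the model had no ability to place an unlinked gene.

Your colleague's concern is decisive here. Losing a few edges would probably matter little, but your target genes have none. With connectivity as the only input, the model has nothing biological to distinguish one isolated gene from another. At best, it will offer them all the same popular hubs.

Report 0.96 as recovery of withheld edges among already connected genes. For unlinked genes, expect roughly 0.5 against degree-matched negatives, with any advantage against random negatives coming from partner popularity. To predict their partners, add features that exist without links, such as sequence or protein domains. Then hold out whole genes, remove all their edges from the input, and compare against a partner-degree baseline.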